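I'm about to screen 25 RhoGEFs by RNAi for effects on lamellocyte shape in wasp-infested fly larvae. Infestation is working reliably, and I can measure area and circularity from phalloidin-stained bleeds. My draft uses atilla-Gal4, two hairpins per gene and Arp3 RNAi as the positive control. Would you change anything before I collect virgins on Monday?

Switch to Tep4-Gal4 (Bloomington 76750). Despite its progenitor reputation, it is also active in lamellocytes, where atilla-Gal4 is weaker and starts later, risking missed hits. Replace Arp3 with frl, Rac2 or Cdc42 RNAi, which makes lamellocytes stellate. Arp2/3 or WAVE knockdown leaves them looking normal. Compare everything with luciferase RNAi.

The driver ranking rests on reporter brightness, so stain for your targets where possible before believing negatives. Protein should fade from lamellocytes while neighboring plasmatocytes retain it. If lamellocytes become scarce, retest that gene with a later driver.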